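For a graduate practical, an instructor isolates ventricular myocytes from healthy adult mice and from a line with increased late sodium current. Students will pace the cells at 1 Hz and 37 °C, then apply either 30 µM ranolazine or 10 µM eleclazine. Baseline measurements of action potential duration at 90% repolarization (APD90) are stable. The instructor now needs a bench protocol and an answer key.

**1. Which responses should the key predict?**

It should predict a longer APD90 with ranolazine and a shorter one with eleclazine, in both groups. Students may expect both drugs to shorten it, since both inhibit late sodium current and mice have little IKr, ranolazine's best-known off-target. However, dismissing IKr leaves other targets open. Ranolazine may block other potassium currents, although the mechanism is unknown. Eleclazine is more selective, and its effect in healthy cells suggests that even their small late current delays repolarization.

**2. How should the class test these predictions?**

First, verify block by each drug in voltage clamp. Apply a one-second step from −120 to −20 mV every ten seconds. Subtract the current left when N-methyl-D-glucamine replaces external sodium, integrate from 350 to 800 ms, and divide by cell capacitance.

Next, record action potentials in both groups before and during exposure to the same concentrations. For every cell, calculate 100 × (drug APD90 − baseline APD90)/baseline APD90. Also calculate triangulation, which is APD90 minus the duration at 25% repolarization, because only the late phase may change. Give other cells vehicle for the same length of time to exclude drift.

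**3. What may students conclude if both drugs block the current but move APD90 in opposite directions?**

They should suspect that ranolazine has additional targets. An answer claiming that late current is unimportant because ranolazine failed to shorten APD90 is wrong, and ranolazine should never be labeled the practical's positive control for shortening.

The expected directions rest on few cells from young adult males, at one concentration per drug, so the instructor should run a pilot before putting effect sizes in the key. Other doses, faster pacing and whole hearts may behave differently. Students also should not extend the result to people, since ranolazine shortens QTc in patients with long QT syndrome type 3.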